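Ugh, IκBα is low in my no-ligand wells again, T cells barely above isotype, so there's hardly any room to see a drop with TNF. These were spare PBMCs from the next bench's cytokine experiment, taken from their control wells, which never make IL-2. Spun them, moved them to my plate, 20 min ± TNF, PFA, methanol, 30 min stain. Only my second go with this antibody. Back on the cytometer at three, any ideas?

Ask the next bench exactly what was in those control wells. If they were PMA-only controls, that could explain it, since PMA can degrade IκBα while giving little or no IL-2 without ionomycin. Washing won't reliably undo that, so you'd need untouched cells.

If they had only medium, suspect weak staining. Try a titration with 60 minutes at room temperature, washing the methanol out twice first. Stress from culture and spinning is next, helped by a one- to two-hour rest at 37°C.

For three o'clock, fix some untouched PBMCs straight away and stain them beside the borrowed ones. If only the untouched cells are bright, change your cell source. If both are dim, work on the stain, then try a brighter conjugate or another clone.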